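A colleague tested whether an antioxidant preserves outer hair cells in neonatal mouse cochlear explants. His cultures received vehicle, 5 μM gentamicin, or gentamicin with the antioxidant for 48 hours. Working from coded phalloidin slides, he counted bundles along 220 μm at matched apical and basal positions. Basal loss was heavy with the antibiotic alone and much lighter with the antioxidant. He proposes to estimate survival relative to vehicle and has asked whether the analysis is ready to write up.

His approach is suitable. The question to ask of a bundle count is whether the treatment leaves many bundles behind after their cell bodies are lost. That is a concern with cisplatin, where each bundle should be matched to a myosin VIIa-labeled body. He used gentamicin, at 5 μM for 48 hours in neonatal mouse tissue. Under those conditions such remnants are rare, on the order of one cell in fifty, and could not account for a large protective effect. He can finish with the slides he has.

1. Keep the slides coded until the counts and any exclusions for dissection damage are final, using the same criteria throughout.
2. Enter one count per region for each explant. Individual hair cells are not independent replicates, and ears from the same pup should be identified as such in the analysis.
3. Keep the apical and basal results apart. Gentamicin can spare the mid-apical region, so pooling would dilute both the injury and the rescue.
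4. Within each region, estimate survival as 100 × mean treated bundle count / mean vehicle bundle count.
5. Compare gentamicin plus antioxidant directly with gentamicin alone. Give the difference and its confidence interval, and plot the individual explants.
6. State in the methods that survival was estimated from phalloidin-stained bundles, along with the age of the pups, the dose, the duration and the sampling positions.

If the interval supports the difference he sees, he can conclude that the antioxidant reduced basal outer hair cell loss in these cultures at 48 hours. As with any count in fixed tissue, function and longer-term survival are separate questions. There is no need to delay the write-up for a second label or new imaging.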